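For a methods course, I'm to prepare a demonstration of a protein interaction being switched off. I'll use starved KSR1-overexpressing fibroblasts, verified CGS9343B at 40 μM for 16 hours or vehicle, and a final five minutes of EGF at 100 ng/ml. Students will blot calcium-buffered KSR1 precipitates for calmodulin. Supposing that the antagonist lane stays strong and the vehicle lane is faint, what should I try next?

Bad drug is the easy explanation, but the stock is verified. I should look instead at the step that both samples share. A stimulus given to everything can itself switch an interaction off, and an inhibitor of that step then keeps it on.

EGF does exactly this here, shedding calmodulin from KSR1 within a minute. CGS9343B has no effect on resting binding but prevents the shedding, and lysis doesn't reset the difference. Raising the dose or blaming swapped tubes would mean troubleshooting a correct result.

My next attempt would omit the drug and sample at 0, 1, 5 and 10 minutes of EGF, which should supply the disappearing band. Then I'd rehearse four lanes three times: resting vehicle, resting drug, stimulated vehicle and stimulated drug, each normalized to KSR1. Only the third should be faint, letting students see both the release and its prevention.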